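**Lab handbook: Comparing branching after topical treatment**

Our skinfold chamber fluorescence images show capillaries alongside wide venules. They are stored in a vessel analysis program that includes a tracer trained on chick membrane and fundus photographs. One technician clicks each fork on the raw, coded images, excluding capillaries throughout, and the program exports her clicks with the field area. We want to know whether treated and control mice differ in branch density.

The natural first move is to compare the exported counts, and here that is right. Automatic tracers can inflate counts by drawing networks inside thick vessels, but these forks were marked by a person, so there is no tracing to audit.

1. Divide each count by its field area, so that different fields are comparable.
2. Average the fields within each mouse, because the animal is the independent unit.
3. Decode the groups and report their difference with a confidence interval, which shows both the effect and its uncertainty.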